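In bronchial MucilAir cultures exposed to surfactants, ciliary video readouts can stay high in largely dead tissue. A day of oleoyl sarcosine can leave a large, though variable, active area after most viability is lost, although beat frequency falls and the area collapses within a week. Beat frequency rises at a Triton X-100 dose that kills nearly everything. If you accept frequency whenever enough of the image is active, you risk reporting badly damaged tissue as functional. Measure tissue health independently.

The cause is unknown. Moving debris could register as beating, but the camera could also be catching surviving patches.

Expect this mismatch at some cytotoxic doses, from a day to a week after a single liquid exposure. At others, both readouts fall as they should. It is not established for other toxicants, airway models or imaging software, but include health assays there too whenever doses might kill. An area check is enough for frequency when all doses are known to be noncytotoxic, or when every destroyed insert falls below your area threshold.

One way to assess the filmed inserts is to sample medium for lactate dehydrogenase (LDH) release, film, wash, measure transepithelial resistance, run a resazurin viability assay and fix for histology. Express viability relative to vehicle controls, and read the assays together. Low resistance alone does not mean death: in these cultures, it can fall below 200 Ω·cm² in viable tissue and recover within a week. Keep low active areas from viable inserts, since they show ciliary impairment.

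Before fitting dose-response curves, plot both readouts against viability for each insert. Watch the videos from low-viability inserts that pass your area threshold. If attached cilia are beating, report them as survivors in damaged tissue and film more fields where possible. If the motion is debris, drift or floating cells, exclude the readings.

If you find such false readings, the first general rule to try is dropping inserts from both fits when viability is below 50% and LDH or histology confirms the damage. This rule is unvalidated and could discard real beating, so compare fits with viability cutoffs of 30% and 70% and with all inserts. If too few doses remain, report the highest no-effect and lowest-effect doses.

Above all, measure survival on the inserts you film, and interpret beat frequency and active area only alongside it.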